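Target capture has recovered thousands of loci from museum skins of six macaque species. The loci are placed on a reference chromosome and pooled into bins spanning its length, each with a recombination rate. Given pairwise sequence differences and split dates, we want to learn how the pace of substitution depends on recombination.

Differences comprise ancestral diversity π plus substitutions at rate k along two branches of duration T, giving d ≈ π + 2Tk. For recombination r, therefore,

Cov(d, r) ≈ Cov(π, r) + 2T·Cov(k, r).

Pooled covariance includes the contrast between ends and interior. When ends have higher k and r, that positive contrast can overwhelm a negative interior term.

If divergence rises terminally, plot covariance against T separately for all bins and the middle half. Negative, falling interior values indicate slower substitution with more recombination, possibly through purifying selection. Evidence is mixed, so check several cutoffs and chromosomes.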